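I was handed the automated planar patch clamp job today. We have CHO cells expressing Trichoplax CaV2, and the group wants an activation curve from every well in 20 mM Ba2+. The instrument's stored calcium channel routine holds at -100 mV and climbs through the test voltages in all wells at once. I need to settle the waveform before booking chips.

This channel's Ba2+ current fades with repeated pulses, and I should expect that on a robot too. Every well would under-read its late steps, so averaging cannot help, and even minute-long rests won't stop it. I'll edit each sweep to spend 50 ms at -200 mV and then jump straight to the test voltage, leaving 30 s between sweeps. I don't know how well planar seals tolerate that. On the first chip, I'll track leak and repeat +10 mV steps with and without the prepulse, looking for constant peaks with it.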